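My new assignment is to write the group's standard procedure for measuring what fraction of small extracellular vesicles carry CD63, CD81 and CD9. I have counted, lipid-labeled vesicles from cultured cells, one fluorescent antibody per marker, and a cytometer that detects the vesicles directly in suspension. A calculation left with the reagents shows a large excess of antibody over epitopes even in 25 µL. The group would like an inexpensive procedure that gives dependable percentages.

I cannot choose the volume from that calculation. At fixed antibody concentration and vesicle number, going from 100 to 25 µL can lose about three quarters of the CD63 positives without affecting CD81 or CD9. Twice the antibody may not recover them. The cause is unresolved, since a larger reaction both dilutes vesicles and supplies more antibody per vesicle. Each marker needs its own test.

First, with 10^7 vesicles, I will start CD63 at 10 µg/mL in 100 µL, CD81 at 5 µg/mL in 25 µL, and CD9 at 2.5 µg/mL in 25 µL. Multiplying concentration by volume gives 1,000, 125 and 62.5 ng. Tubes will mix in the dark for 45 minutes at room temperature.

Second, and most important, I will cross 2.5–20 µg/mL antibody with 2.5 × 10^6 to 10^7 vesicles at 25 and 100 µL. Every concentration gets an isotype, since background can climb.

Third, I will pick the cheapest condition whose percentage does not rise with added antibody, added volume or reduced input. Intensity can stay constant despite undercounting, so it gets no vote.

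Fourth, for any volume-sensitive marker, I will try scaling vesicles and volume down together, checking against the large reaction.

Fifth, I will remove unbound antibody on a 300 kDa filter. Alternatively, I can fix the stained vesicles in 4% paraformaldehyde for 30 minutes and wash at 500 × g for 20 minutes, counting before and after because that speed is unusually low. Fixing first could depress CD63 and inflate CD9.

Finally, I will trigger on vesicle fluorescence, hold aborts under 5%, and verify that counts track dilution. Positives must vanish in detergent and be rare with antibody alone.

These starting values rest on one melanoma line and one antibody per marker. Larger volumes and overnight staining are untested, so I will not assume that even 100 µL labels all the CD63.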